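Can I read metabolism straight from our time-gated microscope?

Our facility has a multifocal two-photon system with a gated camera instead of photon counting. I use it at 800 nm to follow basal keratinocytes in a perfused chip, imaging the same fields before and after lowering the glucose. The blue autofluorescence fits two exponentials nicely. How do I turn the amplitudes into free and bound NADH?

Normally you would call the fast amplitude free and the slow one bound, but keratin also emits blue, and its 1.5 ns decay passes for bound NADH even in excellent fits. Your camera does not change that, and masking is unreliable because keratin overlaps mitochondria.

Move to 720–750 nm, since interference climbs steeply from about 780 nm. Sweep 725–810 nm on your cells and on fibroblasts. If only yours approach 1.5 ns, suspect keratin and stay below that rise. Some will remain, so immunoblot for keratin changes, try a controlled keratin 14 knockdown, and label the ratio apparent.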